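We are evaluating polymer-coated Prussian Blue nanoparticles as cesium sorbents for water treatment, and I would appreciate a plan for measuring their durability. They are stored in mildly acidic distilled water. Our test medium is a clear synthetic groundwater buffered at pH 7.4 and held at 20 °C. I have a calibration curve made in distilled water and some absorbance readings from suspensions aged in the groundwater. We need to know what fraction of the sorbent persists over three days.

Set the calibration curve aside for this calculation, and define 100% with particles that have just been mixed into the groundwater.

Prussian Blue absorbs differently at the two pH values. Within seconds of reaching pH 7.4, its band shifts toward the blue and drops by roughly 20%. Restoring the acidity restores the band, so this drop does not mean sorbent has been destroyed. Your curve would nevertheless report it as missing material. Decomposition proceeds over hours, which gives you time to take a valid reference.

1. Equilibrate particle-free groundwater at 20 °C and use it as the blank.
2. Scan a spare, freshly mixed suspension to find its peak in groundwater, likely near 685–690 nm. Use that wavelength for the whole run.
3. Start new replicates one at a time. Add stock to the equilibrated groundwater, mix, and measure within a minute. Record this as that replicate's reference.
4. Take several more readings over the next few minutes. They should decline slowly, if at all. If they fall fast, extrapolate them to the moment of mixing and use that value.
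5. Measure over three days, confirming each time that the pH is unchanged. Any other groundwater recipe or pH needs its own reference.
6. Using blank-corrected values, calculate percent persisting as 100 × A(groundwater, time t) / A(groundwater, time zero).
7. Run a distilled water dilution alongside, solely as a stability control.

The 20% estimate rests on a single formulation, so do not use it to adjust your existing readings. To check your polymer-coated material, bring a freshly mixed aliquot back to the stock's pH and correct for the added volume. Recovery of the original spectrum supports a reversible shift, while a shortfall suggests real loss. Watch for aggregation, since scattering inflates absorbance.

Report the result as an absorbance-based estimate of intact sorbent. It cannot reveal damage that occurred during storage.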